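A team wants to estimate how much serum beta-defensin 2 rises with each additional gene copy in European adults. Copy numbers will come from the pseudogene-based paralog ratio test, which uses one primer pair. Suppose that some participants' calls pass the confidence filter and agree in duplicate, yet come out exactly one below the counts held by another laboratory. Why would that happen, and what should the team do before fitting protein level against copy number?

**1. Why would a confident, repeatable call be one low?**

A primer-site variant stops one copy from amplifying, and every repeat misses that same copy. This is established for this test in Europeans, affecting around one call in ten. The idea that pseudogene targets are especially prone because they accumulate variants has not been tested. A disagreement between laboratories does not itself identify the cause in a given sample.

**2. Why does it matter for the rise per copy?**

Affected people are plotted one step too far left. This happens more often at high counts, where rejected calls also concentrate, so the fitted slope can be distorted. Adding a copy to suspicious points would be guessing.

**3. Which counts belong in the model?**

Use multiplex ligation-dependent probe amplification, with 10 cluster probes and 25 single-copy reference probes. Run 30–50 samples per batch with references of 2, 4, 6 and 8 copies, and cluster at a likelihood threshold of 0.6. List unconfirmed calls as, say, "6 detected, 7 not excluded", and fit the slope to the multi-probe counts.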